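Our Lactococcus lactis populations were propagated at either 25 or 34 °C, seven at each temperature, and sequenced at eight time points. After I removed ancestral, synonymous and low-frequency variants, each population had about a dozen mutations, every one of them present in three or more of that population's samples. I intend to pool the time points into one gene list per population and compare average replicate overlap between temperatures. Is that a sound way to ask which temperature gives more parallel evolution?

Yes, go ahead and pool them. Pooling misleads when the lists include mutations detected at a single time point. Those can pad the union of two gene lists and make one treatment look less parallel, even after a frequency cutoff and a correction for chance, and they call for an analysis with and without them. All your mutations appear at least three times in their own population, so requiring two detections would return identical lists.

For each pair of populations at the same temperature, divide the number of genes mutated in both by the number mutated in either. Average these Jaccard values over the 21 pairs at each temperature and take the difference.

Each population contributes to six pairs, so obtain the P value by permutation. Reallocate the fourteen populations into two groups of seven, recalculate the difference for every allocation, and find the fraction at least as extreme as yours.

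Give both means, their difference and the P value. You can read the result as a comparison of lasting gene-level change, though some of those mutations may be hitchhikers.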